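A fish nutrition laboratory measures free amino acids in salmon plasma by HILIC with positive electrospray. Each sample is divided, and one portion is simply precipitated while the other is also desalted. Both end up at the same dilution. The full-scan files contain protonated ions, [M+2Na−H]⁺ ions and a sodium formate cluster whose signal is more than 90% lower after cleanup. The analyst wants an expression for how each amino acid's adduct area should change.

To contribute to an adduct peak, a molecule must survive preparation, become an ion and take the sodium form. Call these proportions R, E and F. Area is then roughly proportional to R × E × F.

Dividing the desalted case by the untreated case gives:

Area ratio = (R₂/R₁) × (E₂/E₁) × (F₂/F₁).

Predicting a fall considers only F. Yet sodium's broad band also depresses E, almost to zero at its apex, and residual sodium can still supply adducts. With equal recovery, the area therefore rises whenever E₂/E₁ exceeds F₁/F₂. If efficiency hypothetically quadrupled while the fraction halved, the area would double.

To apply this, locate sodium at m/z 226.95. Predict increases for polar amino acids eluting after it, decreases for early phenylalanine, leucine and tryptophan, and possibly no change for valine.

This explanation is unproven, and polarity is hard to separate from retention. Test it by infusing labelled analytes after the column. Plot 100 × (extract signal / solvent blank signal) − 100 for each ion, comparing preparations at each analyte's retention time.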